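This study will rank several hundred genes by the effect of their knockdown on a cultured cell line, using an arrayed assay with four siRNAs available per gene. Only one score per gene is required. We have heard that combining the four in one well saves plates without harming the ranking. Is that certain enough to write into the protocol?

No. Pools can match averaged singles in HeLa kinome screens with a quarter of the wells, but findings vary among laboratories. We will therefore run a plateful of random genes both ways, in duplicate, correlate each format with averaged independent siRNAs from another vendor, and bootstrap the difference over genes. A clear advantage for singles will select singles, and an uninformative result will prompt more genes or reference sequences. If the interval excludes a meaningful loss, we will screen pools twice, rank by mean batch-normalized Z-score, and confirm candidates with new sequences.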